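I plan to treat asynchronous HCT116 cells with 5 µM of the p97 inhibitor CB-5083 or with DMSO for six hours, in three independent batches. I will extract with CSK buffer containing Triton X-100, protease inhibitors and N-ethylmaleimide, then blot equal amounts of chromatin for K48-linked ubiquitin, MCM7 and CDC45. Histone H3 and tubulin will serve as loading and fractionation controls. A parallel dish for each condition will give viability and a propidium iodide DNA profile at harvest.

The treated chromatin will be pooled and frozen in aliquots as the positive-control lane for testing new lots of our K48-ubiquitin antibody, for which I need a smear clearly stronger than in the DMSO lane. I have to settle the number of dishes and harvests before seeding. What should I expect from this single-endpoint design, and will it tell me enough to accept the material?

Inhibiting p97 prevents extraction of ubiquitylated proteins from chromatin, so six hours at 5 µM should give a strong high-molecular-weight K48 smear in HCT116. Many substrates contribute, which means I don't need synchronized cells. Ubiquitylated MCM7 and retained CDC45 depend on replication termination and may change only modestly, so neither should decide acceptance.

The antibody will see K48 chains on anything that survives Triton extraction, including aggregates that pellet with chromatin. Stress or a shifted cell cycle could also alter the smear. Those would matter if I were claiming a chromatin mechanism, but chains on aggregates are perfectly good antigen for comparing lots. Other linkages will accumulate too, so this lane will show that a lot is reactive without proving linkage specificity, which is all I ask of a positive control.

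Could the difference be false, or get lost? Unequal loading would show in H3, and soluble carryover in tubulin. Deubiquitylases could erase the smear during extraction, but N-ethylmaleimide inhibits most of them. Extensive death is unlikely by six hours, and the parallel dish would reveal it. I might miss the peak of accumulation, but I only need a clear difference, and continued inhibition should sustain that. A time course would not change my decision.

I'm confident the single endpoint is enough. Each batch needs one extraction dish and one parallel dish per condition, making twelve dishes over three harvests. I'll go ahead as planned, and pool the treated batches whose smear with our current antibody lot is clearly stronger than the matched DMSO lane at comparable H3 and with little tubulin.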